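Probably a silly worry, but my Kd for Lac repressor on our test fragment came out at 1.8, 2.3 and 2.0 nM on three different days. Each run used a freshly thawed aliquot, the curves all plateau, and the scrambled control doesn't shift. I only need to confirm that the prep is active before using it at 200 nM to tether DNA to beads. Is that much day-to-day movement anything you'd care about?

No, that's very good agreement. Your values average about 2.0 nM and all fall within 15 percent of that, which ordinary pipetting and band quantification can easily account for. Even a twofold spread between days is common for gel shifts. With curves that plateau and a scrambled control that doesn't shift, you've shown that the prep binds specifically and behaves consistently from one aliquot to the next.

At 200 nM you'll be about a hundredfold above the Kd, so any of the three values predicts roughly 99 percent operator occupancy, provided the repressor is in excess over the sites and the buffer is similar. Even if only half the protein survived handling, you'd still be at about 98 percent.

Go ahead with the tethering, using a fresh aliquot as you have been. Keep the salt near that of your binding assay and the washes brief, since higher salt weakens binding and DNA can dissociate once the free repressor is gone. In the first run, treat one sample with about 1 mM IPTG, which should release most of the DNA if it's held through the operator.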